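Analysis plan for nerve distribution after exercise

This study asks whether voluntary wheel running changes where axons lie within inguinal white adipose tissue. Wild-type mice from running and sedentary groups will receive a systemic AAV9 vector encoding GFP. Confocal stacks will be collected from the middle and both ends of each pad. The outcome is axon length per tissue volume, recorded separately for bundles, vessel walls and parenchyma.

The conventional design would drive GFP with hSyn1 and treat green fibres as representative of all nerves. In this tissue, that promoter can omit the tyrosine hydroxylase (TH) and CGRP populations, regardless of endogenous synapsin or anti-GFP enhancement. An exercise effect on either could therefore go undetected.

We will use EF1α, which expresses in both populations while producing less non-neuronal fluorescence than CAG. The dose will be 1e12 vector genomes by the retro-orbital route, four weeks before harvest. Whole mounts will be immunostained for GFP, TH and CGRP, and segments overlapping fluorescent cells will be excluded. Saline-injected animals will define autofluorescence.

Because support for this choice is qualitative and inconsistent across laboratories, we will validate it before the main analysis. For each marker and compartment, coverage will equal double-positive axon length divided by total marker-positive length. Failure to label a population will prompt a change of promoter or capsid. Coverage will also be reported by group, so that altered labelling is not mistaken for remodelling. TH-positive fibres will not be assumed to be sympathetic.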